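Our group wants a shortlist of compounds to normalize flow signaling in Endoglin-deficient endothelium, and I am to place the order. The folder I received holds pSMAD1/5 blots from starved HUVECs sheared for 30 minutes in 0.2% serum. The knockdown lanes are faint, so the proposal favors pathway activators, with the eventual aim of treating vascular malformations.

The whole purchase depends on which way the signal is wrong, and these blots cannot tell me that for cells living in blood. Their medium held at most about 30 pg/mL BMP9, where help with ligand capture matters greatly. With ample serum, the early deficit disappears, and after a day of flow Endoglin-depleted cells carry excess pSMAD1/5. An activator might push them further from normal.

I will hold the order and establish the baseline first. Control and knockdown cells will remain unstarved in 20% serum, either static or at 1 or 30 dyn/cm², with a ramp before prolonged high shear. I will harvest at half an hour and 24 hours, compare within each condition, and check ID3 and EDN1 transcripts. Parallel long runs will get medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc to trap BMP9/10.

If a late excess appears and the trap removes it, I will shortlist compounds that dampen signaling and screen them under those conditions. Any treatment claim must wait, since the reversal is unverified in vessels.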